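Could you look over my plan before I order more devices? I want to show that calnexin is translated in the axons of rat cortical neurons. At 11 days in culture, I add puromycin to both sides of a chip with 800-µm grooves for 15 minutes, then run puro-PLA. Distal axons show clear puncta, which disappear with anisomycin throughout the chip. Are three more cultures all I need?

Give puromycin only to the axons, keep that side's volume lower, and fix immediately. Somatic labelling can produce axonal puncta over such distances: your grooves demand only 0.9 µm/s, within fast transport speeds. Chip-wide anisomycin suppresses both sources, so it cannot distinguish them.

Then check crossover both ways. After the axonal pulse, cell bodies should be essentially empty. In sister chips, pulse only the cell bodies and count axonal puncta. Claim local synthesis if isolation holds and axon-only signal exceeds that in anisomycin-pretreated axons, with more confidence if it also exceeds the crossover signal.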